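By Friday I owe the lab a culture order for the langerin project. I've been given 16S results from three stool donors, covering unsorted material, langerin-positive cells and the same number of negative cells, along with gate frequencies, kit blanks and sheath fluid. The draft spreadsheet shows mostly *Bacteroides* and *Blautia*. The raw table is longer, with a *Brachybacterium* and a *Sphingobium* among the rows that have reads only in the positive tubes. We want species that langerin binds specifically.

I should start from the raw table. The draft seems to have lost the rows with empty inputs, and an empty input only tells me that an organism was below detection or arrived later. Neither rules out binding. A scarce gut cell could have been concentrated by the sort, and a cell from the bench could have entered the gate because langerin recognized it.

For the arithmetic, I'll still be strict. A variant must appear in every input and top 0.1% in two donors or more. Its estimated binding probability is f × p / u: positive gate frequency, times relative abundance among positives, over relative abundance in the input. I'll sort by the three-donor mean and look for any suspicious trend with input abundance.

The important addition is another sheet for variants with no input reads that keep appearing among positives, ideally in everyone. Its score column stays empty. I could put *Sphingobium* almost anywhere in the ranking just by changing a pseudocount.

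Next I'll set that sheet beside the kit blanks, sheath fluid and negative tubes. Anything about as plentiful there moves down, since shared reagents can also explain agreement among donors. Nothing moves down merely for sounding unlike a gut organism.

Friday's order will draw on both sheets. I'll choose by sequence variant, as a convenient member of the same genus may behave differently, and order every species tied for a match. There's too little evidence to promise a hit rate for either sheet.

For flow cytometry, each culture needs an unstained tube, a detection-antibody-only tube, langerin at the concentration used for sorting, and a dilution series. I'll add separate blocking tubes with 20 µg/mL mannan and 10 mM EGTA. Both must lower the signal before I count it as specific, however bright the cells are.

In the write-up, anything confirmed from the extra sheet will be a binder seen only after sorting, with residence left open pending targeted qPCR of the original stool. Cultures that don't stain remain unresolved, since a purchased strain grown in broth may carry different glycans.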